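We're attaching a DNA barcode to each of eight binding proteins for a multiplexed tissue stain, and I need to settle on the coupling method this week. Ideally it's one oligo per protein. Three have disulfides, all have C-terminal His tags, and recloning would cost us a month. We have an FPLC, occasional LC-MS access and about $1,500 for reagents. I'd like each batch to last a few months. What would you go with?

I'd go with light lysine labeling, copper-free click chemistry and anion exchange to isolate the 1:1 conjugate. The attachment site will vary, but the linkage is stable, the disulfides stay intact and nothing needs recloning.

1. Order eight 5′ azide oligos and DBCO-PEG4-NHS ester. Allow roughly $1,000 for oligos and $400 for linker and consumables, assuming you have a column. Get a quote first, since activating amine oligos yourself with azido-PEG4-NHS may be cheaper.
2. Exchange 200 to 500 µg of protein into phosphate buffer at pH 7.5 to 8 and 1 to 2 mg/mL. Remove Tris, imidazole and especially sodium azide, which consumes DBCO.
3. Add two to three equivalents of fresh linker for one hour at room temperature, then desalt twice. Aim for 0.5 to 1 linker per protein, and spend your LC-MS time checking this step.
4. Add 1.5 to 2 equivalents of oligo and leave overnight at 4 °C, or longer if a gel shows the reaction is slow.
5. Run a Q column at pH 8 with a shallow gradient from 0.1 to 1 M NaCl. Free protein usually elutes first, and SDS-PAGE will identify the 1:1 fractions. If free oligo overlaps, capture the conjugate on nickel resin using the His tag. Plan on 15 to 30% recovery.
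6. Freeze single-use aliquots at −80 °C in PBS with 1 mM EDTA and 10% glycerol, where they should last for months.

Take two proteins through first, including one with disulfides, and compare their staining with the unconjugated versions. Salmon sperm DNA at 0.2 mg/mL and about 0.05% dextran sulfate help suppress the nuclear background that oligos cause.

If a binder loses activity, label it at pH 6.5 to favor the N-terminus. Maleimide coupling is better for any that already have one exposed free cysteine. I'd skip 2-PCA here because its slow reversal could shed barcodes, and reclone with a sortase tag only for a binder that fails these routes.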